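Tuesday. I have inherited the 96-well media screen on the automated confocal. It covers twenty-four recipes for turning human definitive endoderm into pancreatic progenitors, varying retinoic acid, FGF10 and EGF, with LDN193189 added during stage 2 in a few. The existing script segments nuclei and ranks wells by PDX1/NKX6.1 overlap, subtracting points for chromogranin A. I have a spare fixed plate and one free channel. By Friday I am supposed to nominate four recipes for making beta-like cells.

Most of these wells never see a BMP inhibitor, so their double-positive nuclei could also be expressing intestinal genes. The script would reward wells that may barely make C-peptide. I'll drop the chromogranin penalty too, because having few early endocrine cells doesn't establish competence.

I'll stain the spare plate for CDX2 together with PDX1 and NKX6.1, setting thresholds on definitive endoderm. For each well, I need triple-positive nuclei divided by all PDX1+/NKX6.1+ nuclei. Whole-well CDX2 intensity would unfairly punish good cultures whose CDX2 sits in NKX6.1-negative neighbors. With no validated cutoff, I'll favor plentiful progenitors with little overlap.

The LDN193189 wells may look excellent, but an early pulse can clear CDX2 without improving endocrine differentiation. If overlap is widespread, I'll add an arm with 50 ng/mL Noggin through stages 2–4, checking that CDX2 falls and progenitors hold up. Support for that fix is narrow, so our line needs its own test.

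Friday's nominations will therefore be provisional. Each goes through identical induction beside our current recipe, with NEUROD1/NKX2.2 around day three, and C-peptide+/NKX6.1+ yield picks the winner.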